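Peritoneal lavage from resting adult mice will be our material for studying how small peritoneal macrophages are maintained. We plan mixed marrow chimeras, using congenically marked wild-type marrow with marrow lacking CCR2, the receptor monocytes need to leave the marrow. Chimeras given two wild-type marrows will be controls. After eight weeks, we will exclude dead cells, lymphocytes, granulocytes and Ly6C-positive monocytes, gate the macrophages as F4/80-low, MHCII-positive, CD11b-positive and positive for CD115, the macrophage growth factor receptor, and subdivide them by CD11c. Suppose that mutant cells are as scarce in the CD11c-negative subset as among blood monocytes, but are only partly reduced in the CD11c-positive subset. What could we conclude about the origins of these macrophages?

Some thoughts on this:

Mutant cells being as scarce as they are among blood monocytes is what I would expect of a population continually supplied by those monocytes. That makes the CD11c-negative result straightforward. But does a partial reduction in the CD11c-positive subset mean that those macrophages have a second source?

Could it simply reflect CCR2-deficient monocytes that escape the marrow? Some do, but blood chimerism already includes them, so escape alone cannot explain the gap. Could uneven engraftment or surviving host cells be responsible? The wild-type control chimeras address general engraftment bias, and host cells can be excluded if their congenic marking is distinct. Small peritoneal macrophages also turn over quickly enough that eight weeks should replace most of them.

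Is every cell in this gate a macrophage, then? CD115 is also expressed by some conventional type 2 dendritic cells, which are CD11b-positive, MHCII-positive and low for F4/80. None of the exclusions removes them. Splitting by CD11c would concentrate them in the positive subset, so a modest contaminant overall could become a large share there. If they made up a tenth of the gate and that subset made up a quarter, they would account for forty percent of it. Their precursors depend much less on CCR2. With mutant cells at 5% among monocyte-derived macrophages and 50% among dendritic cells, the mixture would read 23%. That is a partial reduction even though every macrophage came from a monocyte.

I would conclude with good confidence that the CD11c-negative cells depend on CCR2-dependent monocytes under these chimeric conditions. For the CD11c-positive cells, I think dendritic cell admixture is the likeliest explanation, though chimerism alone cannot prove it. Before proposing another macrophage origin, separate that subset using CD26 and CD64, ideally confirmed by Zbtb46 expression, and measure chimerism in each fraction. Only an excess of mutant cells that persists among the verified macrophages would suggest that they are maintained differently.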